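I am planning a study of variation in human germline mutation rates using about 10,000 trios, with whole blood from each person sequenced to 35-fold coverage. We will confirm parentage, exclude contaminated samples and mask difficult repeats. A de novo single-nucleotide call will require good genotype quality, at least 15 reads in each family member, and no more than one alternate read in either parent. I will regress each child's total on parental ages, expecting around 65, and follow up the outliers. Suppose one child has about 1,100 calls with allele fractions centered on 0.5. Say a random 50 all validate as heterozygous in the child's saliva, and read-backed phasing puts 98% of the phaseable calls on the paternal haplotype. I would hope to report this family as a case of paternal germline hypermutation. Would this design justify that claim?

You would have good evidence that the child really carries these variants. Fifty successful validations rule out sequencing error as the main source, and allele fractions near 0.5, with confirmation in saliva, argue against ordinary mosaicism. Mutations arising after fertilization would also have no reason to favor the paternal chromosomes so strongly. Wrong paternity would produce far more calls, and you have checked for it.

But how do you know the father did not inherit these variants himself? Your only evidence is their absence from his blood. Blood can be dominated by a single clone, particularly in older people or those with a blood disorder, and that clone can lose a chromosome segment or replace it with a copy of its homolog. His sperm would still carry the missing haplotype. If the child inherited it, ordinary variants in that segment that the mother lacks would look de novo.

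Your filters would not reliably stop this. Copy-neutral loss leaves depth unchanged, and even a deletion leaves about 17 reads, often enough to pass. The clone would have to be very large to leave at most one alternate read, which is rare, but you are selecting the extreme family out of 10,000. At a few hundred informative variants per megabase, several megabases could supply the whole excess. All would be heterozygous, validate in saliva and phase to the father. Added to 65 true mutations, about a fifth of them maternal, they would give roughly the paternal share you describe.

Fortunately, the explanations predict different things. True hypermutation should scatter mostly novel variants across the genome, whereas loss in his blood should concentrate known polymorphisms in a region where he shows little heterozygosity.

So the design alone would not justify the claim. First examine the calls' positions and population frequencies, then genotype a subset in a paternal tissue such as cultured skin fibroblasts, since saliva contains many blood cells. If they are dispersed, novel and absent there, I would be confident in reporting paternal hypermutation.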